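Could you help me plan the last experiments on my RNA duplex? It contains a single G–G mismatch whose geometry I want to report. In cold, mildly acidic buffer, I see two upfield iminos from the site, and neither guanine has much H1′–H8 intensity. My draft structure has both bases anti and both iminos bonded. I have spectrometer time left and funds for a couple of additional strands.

Spend those funds testing a Hoogsteen pair that interconverts between syn–anti and anti–syn. That motion can wash out the syn NOE, and your buffer can keep an unbonded imino visible, so your data do not establish the draft.

1. **Redraw the pair.** The anti guanine donates from its imino to the syn partner's O6 and from its amino group to N7. The syn imino faces solvent. Bonding to a carbonyl explains why even the paired imino lies upfield.

2. **Revisit your spectra.** Search for broad aromatic and NOESY peaks and extra iminos from neighboring pairs. Remove distances derived from broadened peaks. With symmetric flanks, each mismatch imino peak represents one state shared by both residues. Unequal flanks may favor one orientation.

3. **Trap one orientation.** This matters most. Order a strand with N1-methylguanosine at one mismatch position. Its methyl blocks imino donation but fits in the syn role. An alternative is 8-bromoguanosine, which favors syn.

4. **Measure C8.** In an aromatic carbon–proton correlation spectrum, expect a syn C8 around 4 ppm downfield of helical anti guanines. Confirm that the H1′–H8 NOE now approaches the cytosine H5–H6 intensity. An unchanged C1′ shift does not rule out syn in RNA.

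5. **Overlay the original and modified imino spectra.** The syn imino should be lost, with the anti imino and all others nearly stationary. Changes throughout the helix mean you may have created a different structure.

6. **Calculate each orientation on its own.** Let the syn residue adopt trans α and γ torsions with a C3′-endo sugar. Do not borrow the shortened C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

Although crystallography and other NMR work support this geometry, the trapping evidence is limited to short duplexes in mildly acidic buffer. Treat the model as provisional until your sample passes steps 4 and 5, and do not extend it to loops or other mismatches.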